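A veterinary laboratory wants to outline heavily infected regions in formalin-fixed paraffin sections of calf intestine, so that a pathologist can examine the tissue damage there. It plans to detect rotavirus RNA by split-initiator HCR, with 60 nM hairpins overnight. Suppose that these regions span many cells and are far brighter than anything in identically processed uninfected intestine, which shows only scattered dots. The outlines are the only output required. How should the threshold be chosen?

Start with what makes a patch of tissue bright. Its mean intensity is I = S + B, where S comes from viral RNA and B includes autofluorescence and all nonspecific staining.

Overnight amplification at 60 nM can raise B in paraffin sections. That matters when a few spots decide whether a cell is positive, and such work calls for comparing 6 and 60 nM with and without probes.

For this task, the uninfected intestine already shows the size of B under the full procedure. Average the intensity in windows several cells wide, and call the highest value in that tissue U. Let H be the lowest value within the bright regions, using the same windows and imaging settings. Since H is far greater than U, there is a wide range of thresholds t satisfying U < t < H. Scattered false spots are already included in U, and removing them would only widen a gap that is ample. They cannot change which regions are called heavily infected.

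The laboratory should keep 60 nM overnight, set the threshold well inside that gap, and outline the regions above it.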